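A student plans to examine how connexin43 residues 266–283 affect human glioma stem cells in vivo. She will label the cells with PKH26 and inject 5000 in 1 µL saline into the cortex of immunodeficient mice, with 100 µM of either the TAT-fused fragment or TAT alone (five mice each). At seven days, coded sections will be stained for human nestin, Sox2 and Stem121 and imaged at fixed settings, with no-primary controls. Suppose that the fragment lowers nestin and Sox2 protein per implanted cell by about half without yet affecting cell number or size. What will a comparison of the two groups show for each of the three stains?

The first thing I would check is what each stain relies on in a xenograft. Despite its name, Stem121 does not report stemness. It recognises a human cytoplasmic protein and is used to trace human neural grafts in rodent brain, including their differentiated progeny. Your glioma cells are human and the host is mouse, so it should follow the amount of graft. Human-specific nestin staining has the same species advantage.

Sox2 needs a little more care, because many antibodies also recognise mouse Sox2 in astrocytes around the needle track, which no-primary controls will not reveal. That could dilute the difference in a whole-field measurement, but it matters little if you score nuclei within human cells. Use Stem121 or human nestin to identify them, since PKH26 can pass to host phagocytes.

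Could TAT itself shift the baseline? It might have some effect at 100 µM, but both groups receive the same molar dose, and the microlitre disperses quickly. It would take a substantial carrier effect peculiar to one group to distort a twofold difference, and nothing here suggests one.

You should therefore see human nestin and Sox2 staining both reduced in the fragment group, to roughly half per implanted cell if imaging is unsaturated and background is subtracted. Stem121 intensity and stained area should be about the same in both groups, because cell number and size are unchanged. That pattern indicates lower stemness marker expression in a graft that is still present.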